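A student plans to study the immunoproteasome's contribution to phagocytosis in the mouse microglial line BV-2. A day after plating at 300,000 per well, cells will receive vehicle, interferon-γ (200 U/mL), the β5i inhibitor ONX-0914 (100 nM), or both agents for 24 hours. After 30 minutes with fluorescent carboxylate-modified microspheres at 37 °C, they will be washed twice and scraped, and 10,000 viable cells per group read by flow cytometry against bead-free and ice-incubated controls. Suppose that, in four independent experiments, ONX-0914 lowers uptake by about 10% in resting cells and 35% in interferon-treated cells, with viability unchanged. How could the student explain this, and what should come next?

I notice first that the pattern fits the biology. Interferon-γ induces β5i and shifts newly assembled proteasomes towards the immunoproteasome form. A β5i inhibitor should therefore have a modest effect in resting BV-2 cells, which contain some of the subunit, and a larger one after interferon.

Could ONX-0914 be acting elsewhere? It binds irreversibly, so over 24 hours it may also inhibit some β1i and constitutive β5. Inhibiting β1i would still be an immunoproteasome effect, although it would limit claims about β5i alone. To overturn the interpretation, constitutive β5 or an unrelated target would have to account for most of the 35% fall while contributing little in resting cells. That is possible if interferon makes cells more sensitive to proteasome stress, but 100 nM is within the range normally used for preferential β5i inhibition. With viability unchanged and the effect growing when the intended target is induced, I think it is the less likely explanation.

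I also wonder about beads stuck to the surface, since two washes won't remove them all. The ice controls estimate that binding, and provided each treatment has its own, altered adhesion is unlikely to masquerade as a loss this large.

The student can reasonably propose that immunoproteasome activity supports bead phagocytosis, particularly in interferon-activated cells, perhaps through turnover of signalling or cytoskeletal regulators. The data don't yet distinguish an effect on engulfment from a weaker activation programme over the preceding day. Next I would confirm β5i induction and measure subunit inhibition with selective substrates or activity probes, then test the drug in β5i knockout cells alongside matched controls and a rescue. Its effect should largely disappear in the knockout, even if replacement by constitutive β5 preserves baseline uptake. A short drug exposure after interferon priming would then help to separate engulfment from activation.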